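Purified Bcl-xL is added to membranes to learn whether it regulates a calcium channel. Deleting its greasy anchor makes purification easier, but can erase the inhibition although the protein remains folded. The anchor possibly helps to orient it.

Purified histones are blotted singly to identify an antibody's target. A nanobody that needs H2A and H2B together recognises neither, though it stains a mixed lane, where they probably reassociate. Both shortcuts discard something on which the interaction depends.

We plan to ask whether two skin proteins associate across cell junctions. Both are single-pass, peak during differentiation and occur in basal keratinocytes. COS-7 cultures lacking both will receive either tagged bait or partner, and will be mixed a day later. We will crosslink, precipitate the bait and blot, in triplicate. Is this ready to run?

Here the convenience is one protein per cell, although keratinocytes carry both. Partner in the bait's own membrane could be as necessary as the anchor or second histone. If so, the plan would consistently miss the complex, and crosslinking could not supply what is absent.

That possibility warrants another mix before starting. Combine bait-plus-partner cells with neighbours expressing a differently tagged partner. Because both populations now contain partner, blot specifically for the neighbours' tag. Include no-bait, empty-vector neighbour and pooled-lysate controls. Signal above these in the new mix alone would support a complex between cells that requires partner beside the bait.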